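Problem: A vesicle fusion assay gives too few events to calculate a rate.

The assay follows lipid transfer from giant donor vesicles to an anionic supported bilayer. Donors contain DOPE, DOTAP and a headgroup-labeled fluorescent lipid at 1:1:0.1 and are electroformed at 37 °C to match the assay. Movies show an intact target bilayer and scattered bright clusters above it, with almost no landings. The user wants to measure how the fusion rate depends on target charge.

Likely cause: The donor preparation contains essentially no GUVs, so the movies say little about fusion. At about 5 mol%, the aromatic label drives warm DOPE/DOTAP toward interconnected bilayers and inverted micellar structures. These probably keep the film from swelling. Longer recordings will not help, and neither plasma treatment nor extra voltage rescues a warm preparation.

Remedy: Grow the donors cold, whatever the assay temperature.

1. Dry a fresh film on nitrogen-plasma-cleaned ITO and add 150 mM sucrose.
2. Keep the chamber at 3 ± 1 °C throughout three hours of electroformation, so that the complete mixture stays lamellar. Use a higher amplitude than for DOPC.
3. Place an aliquot in isosmotic glucose over avidin-coated glass. Look for sedimented GUVs after 30 minutes at 20 °C.
4. If there are none, verify the actual swelling temperature. Vary target charge only once donors pass this check.

Limits: Cooling is an empirical remedy. The resulting GUVs tolerate room-temperature imaging, but check that they remain intact at 37 °C before collecting rates there.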